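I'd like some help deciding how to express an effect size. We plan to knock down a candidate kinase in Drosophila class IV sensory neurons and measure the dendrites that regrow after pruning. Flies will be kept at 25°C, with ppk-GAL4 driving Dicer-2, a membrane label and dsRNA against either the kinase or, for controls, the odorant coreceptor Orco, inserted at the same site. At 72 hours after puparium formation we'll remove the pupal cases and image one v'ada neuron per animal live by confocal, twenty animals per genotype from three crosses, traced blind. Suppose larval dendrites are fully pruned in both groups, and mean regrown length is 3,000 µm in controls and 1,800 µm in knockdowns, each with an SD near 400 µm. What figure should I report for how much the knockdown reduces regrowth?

Consider what the neuron goes through. It loses its larval dendrites early in metamorphosis, survives, and builds a new arbor. Because pruning is complete in both groups, the length you trace at 72 hours is new growth, with no leftover length to subtract.

Throughout this time, a control neuron is processing dsRNA against Orco. Could that shift your baseline? Orco functions in olfactory neurons and has no expected role here, while both genotypes share Dicer-2, the insertion site and the burden of RNAi. To explain the gap, the control hairpin would have to increase growth by about two thirds, which is implausible.

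The neuron then experiences removal of the pupal case, mounting and some minutes of illumination. Injury or drying could eventually cause beading, but prompt imaging of intact pupae leaves little time to alter an arbor built over days, and both groups are handled alike.

Report a 40% reduction in regrown dendrite length at 72 hours after puparium formation, relative to Orco RNAi controls: 1,800 versus 3,000 µm. Treating animals as independent, the 95% confidence interval is roughly 33–47%, and the absolute difference is 1,200 µm (roughly 940–1,460 µm).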